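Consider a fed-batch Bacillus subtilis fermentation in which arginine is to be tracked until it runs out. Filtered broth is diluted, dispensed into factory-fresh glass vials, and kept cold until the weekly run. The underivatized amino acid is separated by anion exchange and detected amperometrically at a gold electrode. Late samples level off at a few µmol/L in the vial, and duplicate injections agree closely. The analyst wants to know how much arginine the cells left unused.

Such a plateau can arise when unwashed glass contributes a peak that co-elutes with arginine, which this column hardly retains. The contribution builds from under 1 µmol/L to perhaps 2 or 3 over a cold week. Duplicates share it, and new standards miss its growth.

Because those magnitudes are only thinly established, measure your own. Inject vials of pure water immediately after filling and after the longest wait, and calculate their arginine equivalent. If stored water rivals the plateau, the apparent leftovers may be an artifact. Repeat the measurement from the original broth in polypropylene.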